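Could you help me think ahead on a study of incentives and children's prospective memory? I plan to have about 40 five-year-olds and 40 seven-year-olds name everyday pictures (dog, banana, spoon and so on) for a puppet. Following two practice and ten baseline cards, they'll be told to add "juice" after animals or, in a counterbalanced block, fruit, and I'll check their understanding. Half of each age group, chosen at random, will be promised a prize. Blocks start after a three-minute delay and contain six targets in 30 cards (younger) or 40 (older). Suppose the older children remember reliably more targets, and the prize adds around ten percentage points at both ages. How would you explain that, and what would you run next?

I would read it as prospective memory improving between five and seven, with a modest motivational benefit at both ages. Older children are better at holding an intention across a delay, noticing the cue and interrupting their naming to act on it. A prize probably encourages children to rehearse the rule or watch more closely for targets. Ten points is roughly one extra target out of twelve, and with 20 children per cell, you could easily miss a moderate age difference in that benefit.

Could the older children simply find naming easier, leaving more attention for remembering? That would require the pictures to tax the five-year-olds appreciably, and words like dog, banana and spoon have been familiar to them for years. Your baseline cards will show any child who struggles, and random assignment means naming skill shouldn't systematically favour the prize group. I wouldn't count it as a serious alternative. The older children also have longer blocks with rarer targets, which, if anything, works against their advantage.

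Next, I would test how the prize works. Cross reward with cue salience, using a coloured border on target cards for half the children, and record naming times on non-target cards relative to baseline. If the prize increases deliberate monitoring, rewarded children should slow down on those cards and gain most when targets are unmarked. A gain without slowing would point towards stronger encoding of the intention.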